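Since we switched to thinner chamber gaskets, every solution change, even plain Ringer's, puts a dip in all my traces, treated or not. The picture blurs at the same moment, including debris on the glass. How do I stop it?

The coverslip is almost certainly moving out of focus when the flow changes, since debris on the glass blurs too. Most likely the thinner gasket leaves it loosely clamped, so small pressure changes shift or flex it. The quickest fix is to refit the old gaskets. To keep the thin ones, add a shim so the clamp compresses them properly, then seat a fresh coverslip and tighten evenly. Don't overtighten, because that bows the glass.

If the chamber is closed, the shallower channel also has much more resistance, so the same flow produces a bigger pressure kick. Try halving the flow, and use short, wide outlet tubing. Keep the liquid levels in all reservoirs equal, clear any bubbles, and switch without stopping or doubling the flow. A peristaltic pump may need a pulse damper. In an open bath, look instead for suction that gulps as the level changes, and reposition the aspirator until it sips steadily. Either way, secure the tubing to the stage with some slack so that turning a valve can't tug the chamber.

You can sort this out without cells. Focus on debris or beads dried onto a coverslip and switch between two lines of Ringer's. Blur when you operate the valve with the flow shut off upstream means a mechanical tug. Focus that changes with flow rate means pressure is moving the glass, and focus that doesn't return suggests poor seating. Once it holds through several switches, check the exchange time with dye, since changing the flow alters when drugs arrive.

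If a little movement remains, use hardware focus lock, a lower-NA objective for more depth of field, or No. 1.5 coverslips if yours are thinner. For existing recordings, exclude the blurred frames by the same rule in every group. Ordinary image registration won't repair defocus, so peaks that overlap the dip may need repeating.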